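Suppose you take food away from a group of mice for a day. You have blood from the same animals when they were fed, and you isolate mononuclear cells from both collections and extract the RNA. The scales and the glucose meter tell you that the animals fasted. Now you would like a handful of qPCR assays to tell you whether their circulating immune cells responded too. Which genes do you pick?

Fasting offers you two signals to follow. Fatty acids go up, activating PPARα, and insulin goes down, withdrawing support from SREBP-1. Most people follow the first, and in human PBMCs that works. In mice at 24 hours, however, Cpt1a and Slc25a20 show no convincing rise, and Plin2 heads downward. We do not know why, although the two species may be at different stages of fasting.

So in mice, follow the insulin. Measure Srebf1, Insig1 and Scd1, and look for all three to fall. To see a fall you must start high, so collect your baseline from animals that have really eaten, about two hours after lights-on, and match that hour for the fasted sample.

Target Ct minus mean reference Ct gives you ΔCt. Fasted minus fed gives you ΔΔCt. Raise two to the negative of that number, and expect less than one across the group. If you get that and the physiology agrees, keep your samples even when Cpt1a is flat.

This picture rests mainly on young C57BL/6 males, and other labs have had mixed results, so test it in your own animals first.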